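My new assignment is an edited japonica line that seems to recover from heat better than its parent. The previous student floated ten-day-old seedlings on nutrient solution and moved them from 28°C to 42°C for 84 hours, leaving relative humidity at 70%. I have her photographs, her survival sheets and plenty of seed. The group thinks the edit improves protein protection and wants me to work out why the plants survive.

Before chasing proteins, I need to know whether this line simply holds its water better. Floating roots do not guarantee hydrated shoots when transpiration runs ahead of uptake for days.

I start with vapor pressure deficit, which is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) kPa for T in °C. At 70% humidity, that gives about 1.1 kPa before the transfer and 2.5 afterward. Her treatment more than doubled the drying demand, and repeating it alone cannot tell me which stress the edit resists.

The decisive change is to heat both lines at 70% and near saturation, with ample solution renewed daily. I predict better survival in the humid chamber, even with less evaporative cooling. I will try three and four days first to avoid all-or-nothing outcomes. Then I need three independent experiments, about 50 plants per group, and ten days of recovery before counting.

Extra seedlings will supply leaves at 0, 12, 24, 36 and 48 hours, since stopping on the first day could miss the divergence. I will take fresh weight, soak overnight for turgid weight, and oven-dry. Relative water content equals 100 × (fresh − dry)/(turgid − dry). I also want stomatal conductance and density.

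Next I will subtract parental survival from the edited line's at each humidity. If the advantage contracts in saturated air, water retention is implicated. Whatever persists leaves room for the group's idea, so I will sample heat shock protein induction within the first 30 minutes.

Thermocouples go on leaves and in the solution. If the 70% plants are no hotter, yet dry out and die more, dehydration probably matters more than cooling.

My expectation rests on one heat-sensitive cultivar background without leaf temperature data, so I must find the effect's size here. I will not extend the conclusion to short shocks, flowering or the field.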